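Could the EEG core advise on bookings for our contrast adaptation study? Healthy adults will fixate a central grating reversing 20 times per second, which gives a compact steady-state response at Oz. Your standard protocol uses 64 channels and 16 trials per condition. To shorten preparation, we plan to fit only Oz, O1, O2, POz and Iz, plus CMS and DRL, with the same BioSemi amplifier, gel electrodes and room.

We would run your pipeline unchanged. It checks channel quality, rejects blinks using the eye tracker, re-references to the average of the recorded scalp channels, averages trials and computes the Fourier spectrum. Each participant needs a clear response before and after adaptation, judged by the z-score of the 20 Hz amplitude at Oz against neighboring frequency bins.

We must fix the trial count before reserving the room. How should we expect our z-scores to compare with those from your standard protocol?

The step that changes meaning with five electrodes is the average reference. With 64 channels, Oz is compared with the whole head. With yours, it is compared with itself and four close neighbors, which works out to four fifths of the difference between Oz and the mean of that ring. I therefore expect a noticeably smaller 20 Hz amplitude.

My first thought is that this calls for more trials, but that follows only if the noise stays the same size. Your z-score measures the peak against variation in nearby bins, and those bins pass through the same subtraction. Much of the background near 20 Hz, including widespread beta activity and distant muscle activity, is shared across adjacent occipital electrodes. A local reference cancels that much better than a whole-head average does. Meanwhile, a compact response centered on Oz is the kind of signal it preserves best. For illustration, if you kept 40 percent of the signal and 30 percent of the noise, your z-score would rise by about a third.

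I would expect a loss if the response were nearly equal at all five sites, but the compact response to your central grating argues against that. Noise arising at individual electrodes will not cancel, though with the same amplifier, gel and room I doubt it will dominate. The remaining risks are neck tension at Iz and the occasional participant whose peak lies nearer POz than Oz. Adaptation will probably weaken the response too, but it would do so with either montage.

On balance, I expect z-scores similar to our standard ones and quite possibly higher, despite the smaller amplitudes. I am very sure about the amplitude drop and moderately sure about the z-scores, which is not enough to promise a shorter session.

I would use the five electrodes and book for the standard 16 trials per condition. Before confirming the room, I would rerun a few 64-channel recordings with a comparable stimulus, keeping only your five channels before the re-referencing step, and compare the z-scores within each person.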